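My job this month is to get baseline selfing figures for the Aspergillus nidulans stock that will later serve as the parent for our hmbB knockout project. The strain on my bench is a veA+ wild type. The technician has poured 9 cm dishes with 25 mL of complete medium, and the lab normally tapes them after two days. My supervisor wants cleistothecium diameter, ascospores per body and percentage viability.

The step that matters most is matching the plates to the genotype I am actually growing, and this one is wild type. Taping misleads when hmbB has been deleted, because those strains need deep, unsealed agar to make their few normal-sized bodies. My stock still has the gene and fruits with or without a seal. I will use the plates already poured and follow our routine.

1. I will inoculate replicate dishes from fresh conidia and incubate them at 37 °C in complete darkness.
2. After two days I will tape them and return them to the incubator.
3. At about two weeks I will crush a trial cleistothecium to confirm that it contains mature ascospores. If it does, I will harvest.
4. I will pick at least ten mature bodies from across the replicates and roll each on clean agar to remove conidia and Hülle cells. Stray conidia would inflate the viability figure.
5. I will measure each diameter with a calibrated eyepiece, expecting roughly 200–300 µm.
6. I will crush each body separately in a known volume and count the spores in a haemocytometer. Concentration multiplied by volume, corrected for dilution, gives the yield, which should be around a hundred thousand to a million.
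7. I will spread about 300 spores on each of several plates and count colonies before they merge. Percentage viability is 100 × colonies / ascospores plated, and something near a third would be normal.
8. I will record medium, agar volume, closure, age and sampling position with the figures.

If the values fall far outside those ranges, I will check my dilutions, the medium and the stock. Otherwise, the taped plates give the baseline I was asked for.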